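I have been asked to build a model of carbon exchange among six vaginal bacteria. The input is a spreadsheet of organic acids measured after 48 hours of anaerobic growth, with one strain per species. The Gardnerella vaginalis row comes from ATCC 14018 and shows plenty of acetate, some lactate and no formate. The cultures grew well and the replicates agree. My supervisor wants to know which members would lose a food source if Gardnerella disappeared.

That formate zero comes from ATCC 14018, the type strain, which has a premature stop codon in its pyruvate formate-lyase gene. UPII 315-A belongs to the same species and secretes formate, as other Gardnerella do. If I enter the zero, my model cannot link Gardnerella through formate to the Eggerthella-like vaginal anaerobe that consumes it. I would erase just the sort of dependency I was asked to find.

Before fitting anything, I will replace that row.

1. I will obtain UPII 315-A and inspect its reading frames for the formate, acetate and lactate enzymes.
2. I will measure all three acids in triplicate 48-hour anaerobic cultures, subtracting uninoculated medium.
3. I will check genes and secretion in the other five strains too, letting type status decide only between equally functional candidates.

Patching the formate cell alone is unsafe, since the defect's effects on other acids are unknown. The stop codon itself is a likely but unproven cause. Until I have more isolates, I will label the new yields as strain-specific.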